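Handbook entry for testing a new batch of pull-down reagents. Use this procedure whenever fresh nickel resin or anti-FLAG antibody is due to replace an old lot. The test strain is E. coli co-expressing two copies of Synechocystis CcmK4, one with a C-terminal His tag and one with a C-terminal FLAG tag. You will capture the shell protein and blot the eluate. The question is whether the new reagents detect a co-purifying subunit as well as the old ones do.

1. Use the strain as it is. Matching tag ends weaken the signal when Synechocystis CcmK4 is paired with CcmK3, but this strain pairs CcmK4 with itself, which gives a clear signal with C-terminal tags.
2. Split one lysate between the old and new reagents, so that expression differences cannot affect the comparison.
3. Run the eluates on a stained gel and a blot to compare capture and detection. Multiple bands are normal for C-terminally tagged CcmK4.
4. Accept the new lot if it matches the old one, and replace it if it is clearly weaker.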